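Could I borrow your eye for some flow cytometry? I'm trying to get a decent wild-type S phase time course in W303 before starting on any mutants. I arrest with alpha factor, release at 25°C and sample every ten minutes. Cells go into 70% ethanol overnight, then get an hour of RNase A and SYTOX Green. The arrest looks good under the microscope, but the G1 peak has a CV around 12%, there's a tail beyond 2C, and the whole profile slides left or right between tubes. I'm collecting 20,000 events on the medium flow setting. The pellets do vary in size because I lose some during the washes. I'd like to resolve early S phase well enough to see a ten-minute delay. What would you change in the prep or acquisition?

My best bet for the sliding is a varying ratio of cells to dye, since bigger pellets deplete the SYTOX and stain more dimly. The tail is probably clumps, while leftover RNA and protein would broaden the peaks. I'd add sonication and proteinase K, and stain equal cell numbers.

Fix about 10 million cells per time point. Ethanol-fixed cells pellet loosely and cling to plastic, so add 0.01% Tween 20 to the washes and leave a little liquid behind. Wash twice in 50 mM sodium citrate, pH 7.4, and digest in 0.5 ml with 0.25 mg/ml RNase A for two hours at 50°C or overnight at 37°C. Add proteinase K to 0.5 mg/ml for another hour at 50°C. Sonicate for five to ten seconds at low power, checking for single cells under the microscope.

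Then count the cells and put about 2 million into 1 ml of 1 µM SYTOX Green from one master mix. Leave them for an hour in the dark and run them in the dye. Use low flow, a few hundred events per second, a linear scale and fixed voltage. Gate singlets on fluorescence area against width, loosely enough to keep budded cells. Your 20,000 events are plenty, and a G1 CV of 5 to 7% is a reasonable target.

Before repeating the time course, try one spare sample at half, normal and double cell density, then compare low and medium flow, with and without sonication. If the peak still moves with density, use fewer cells or 2 µM dye. If it stays broad, try fresh RNase and have the instrument checked with beads. Some rightward drift at late times is normal as cells enlarge.

For a ten-minute delay, sample every five minutes from about 15 to 60 minutes, and compare when mean DNA content reaches halfway between 1C and 2C. Score budding too, so you can distinguish slow replication from a late Start.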